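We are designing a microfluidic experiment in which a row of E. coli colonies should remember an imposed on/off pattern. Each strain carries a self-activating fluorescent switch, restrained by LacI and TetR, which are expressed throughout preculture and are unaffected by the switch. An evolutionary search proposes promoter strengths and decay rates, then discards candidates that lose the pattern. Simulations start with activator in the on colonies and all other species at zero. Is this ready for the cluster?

A search launched now could reject good designs, because leaky activator can flip the off colonies while the simulated repressors are still accumulating. Your real bacteria enter the chip already carrying both.

Add a step inside every candidate's evaluation. With the switch held off, solve for the repressor RNA and protein levels at which production balances loss, using a root finder with multiple guesses. Load those levels into all colonies, then impose the activator pattern. Recalculate whenever parameters mutate, since the balance moves with them. Score one batch both ways to see how much this matters for your circuit.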